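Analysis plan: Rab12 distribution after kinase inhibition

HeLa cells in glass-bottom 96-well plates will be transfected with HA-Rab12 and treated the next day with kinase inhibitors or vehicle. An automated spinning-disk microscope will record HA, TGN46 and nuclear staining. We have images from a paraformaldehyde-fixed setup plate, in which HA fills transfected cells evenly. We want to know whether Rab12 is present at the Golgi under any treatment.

Golgi scoring will use wells whose cytosol was washed out before fixation. Direct fixation retains soluble overexpressed Rab12, which can bury the Golgi signal with either terminal tag. Later detergent treatment cannot release crosslinked protein.

Live cells will receive two gentle washes in cold buffer (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate), then 40 µg/mL digitonin in that buffer for 5 minutes on ice. A wash, 5 minutes in fivefold buffer and another wash will precede fixation and staining.

We will report background-subtracted HA intensity within the TGN46 mask as extraction-resistant Rab12. It will not be interpreted as the membrane-bound fraction in living cells.

Because support is qualitative and results differ among laboratories, we will first validate the conditions against unextracted wells. Soluble GFP must leave the cytoplasm, TGN46 must keep its shape, and untransfected wells must lack HA signal. We will increase digitonin if GFP persists, decrease it if cells detach, and replace the fivefold buffer with ordinary strength if Rab12 disappears.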